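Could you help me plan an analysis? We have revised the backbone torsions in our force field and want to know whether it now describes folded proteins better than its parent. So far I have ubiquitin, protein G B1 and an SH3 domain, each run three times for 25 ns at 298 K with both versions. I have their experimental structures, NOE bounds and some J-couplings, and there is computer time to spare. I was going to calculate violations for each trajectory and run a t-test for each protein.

Spend the spare time on more proteins. Your t-tests would miss protein-to-protein variation, which can outweigh your revision. Scoring trajectories individually also exaggerates violations when they sample different conformations, because NOEs are ensemble averages.

1. Expand to dozens of varied, ligand-free monomers, with at least three runs each and matching conditions and analysis windows. Record which force field refined each reference structure, since it may have an advantage.

2. Pool the replicates for every restraint using R = [mean(r^−p)]^(−1/p), where r is a run's distance averaged with that same exponent. Take p = 3 for windows up to about the tumbling time and 6 for much longer ones. Try both if uncertain.

3. Compute max(0, R − upper bound), making sure pseudoatom corrections enter only once. Divide the sum by the number of all restraints, giving one score per protein and version. Keep individual run scores for spotting instability.

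4. Read through the worst violations. Several on one residue may mean a misassignment, which can tilt the comparison. Make any justified correction for both versions, and report results with and without it.

5. Measure departures from experiment in J-couplings, backbone and native hydrogen bonds, polar and nonpolar surface area, radius of gyration, secondary structure and size-normalized RMSD. Retain structural metrics per run.

6. For each metric, fit a mixed-effects model: metric ~ force_field + (1 | protein/replicate). Drop the replicate term for pooled scores, and power-transform if residuals are not Gaussian. Compare maximum-likelihood fits with and without force field by a likelihood-ratio test, then make pairwise comparisons, controlling the false discovery rate.

7. Redo the analysis omitting each protein and each replicate in turn, because one partly unfolding molecule can produce a false winner.

Report effect sizes and any conflicts between metrics. Related force fields may differ by only hundredths of an ångström in mean violation. That expectation rests on short, unconverged simulations, so extend some runs to check it.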